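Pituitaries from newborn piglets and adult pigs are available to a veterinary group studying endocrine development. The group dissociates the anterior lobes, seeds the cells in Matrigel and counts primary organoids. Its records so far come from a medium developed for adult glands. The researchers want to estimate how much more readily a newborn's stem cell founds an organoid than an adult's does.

Start with what produces a count. If N cells are seeded, a fraction s are stem cells, and each founds an organoid with probability p, then the expected count is C = N × s × p. At equal seeding:

C(newborn) ÷ C(adult) = [s(newborn) ÷ s(adult)] × [p(newborn, medium) ÷ p(adult, medium)].

The medium cancels only if it scales both probabilities equally. In mice it does not. Rich adult medium suppresses neonatal formation enough to make a difference of tens of times look like little or none. More replicates cannot remove that bias, so the design must vary the medium.

1. Make a reduced medium from supplemented serum-free DMEM/F12 with RSPO1, EGF, SB202190 and cholera toxin at your existing doses. Exclude FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.
2. Hold s constant across media by dividing every suspension between reduced and complete medium. Use at least three independent preparations per age.
3. Fix N at 10,000 per dome, feed identically and count on the same day before passaging.
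4. Calculate the age ratio in each medium, giving priority to the reduced one. Test whether medium alters the age effect through the interaction in a two-way model that accounts for shared preparations.
5. Estimate s by SOX2 staining of each starting suspension. Report C ÷ N and p = C ÷ (N × s).
6. A ratio also grows when its denominator shrinks, so verify that newborn yield rises and adult yield is preserved. Confirm that the organoids contain SOX2 and no pituitary hormones.

The algebra applies to pigs, but the recipe rests on limited mouse evidence. If the yield check fails, remove each factor separately and divide the counts by those in complete medium, noting increases too. Retain factors whose absence reduces yield, then test them together at both ages, because single omissions can hide redundancy.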